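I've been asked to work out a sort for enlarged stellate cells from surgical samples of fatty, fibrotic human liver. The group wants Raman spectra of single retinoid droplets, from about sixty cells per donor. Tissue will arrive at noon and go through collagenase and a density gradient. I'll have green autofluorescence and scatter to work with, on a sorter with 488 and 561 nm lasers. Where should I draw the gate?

My instinct is to go for the most granular events, but that means judging internal architecture by a single number. Ruined structures can score highly on such a number too. If they also stay fluorescent, choosing the highest scores could concentrate them without any warning from the instrument.

That is what happens with hypertrophied mouse stellate cells. The green ones with the greatest side scatter mostly emerge opaque, with no distinct droplets, perhaps through sorting damage. Nobody has given me evidence for human cells, so this is only a suspicion. Still, I could spend a donor's whole sample on cells that offer nothing to aim at.

I'll start from the mouse remedy, which is to cap scatter and keep the medium band. I'll plot 561 nm side scatter on a linear axis against log green, and test-sort both medium and high bands. Counting 100–200 cells from each as intact, opaque or non-fluorescent should show whether a cap helps, and where it belongs. Until then I'll assume that only half of the medium band is usable, collect several hundred cells to cover losses, and choose visibly intact ones that evening.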